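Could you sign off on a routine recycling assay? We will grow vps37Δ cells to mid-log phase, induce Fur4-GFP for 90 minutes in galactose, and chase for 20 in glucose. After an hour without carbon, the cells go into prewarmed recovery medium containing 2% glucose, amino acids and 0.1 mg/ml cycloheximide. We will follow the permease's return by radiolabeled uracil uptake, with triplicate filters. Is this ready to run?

Your plan has a treatment that is there only to simplify interpretation, yet acts throughout the event being measured. Such a treatment helps only if the event carries on unchanged, and with a drug that affects the entire cell, that can't be assumed.

Here the treatment is cycloheximide, meant to ensure that any recovered uptake comes from old permease. But in vps37Δ cells given that dose, the old permease stays inside. Your triplicates could agree beautifully on a flat line, and you would report no recycling in cells that otherwise return Fur4 within an hour.

So change the recovery step before running it. Cycloheximide prevents detectable Fur4 recycling, by an unknown mechanism, and your glucose chase already limits new synthesis by shutting off the promoter. Make up the recovery medium without the drug. Split the starved culture, and add cycloheximide to just one half as a blocked comparison. Take an uptake reading before starvation, then sample at about 3, 10, 30 and 60 minutes after refeeding, imaging alongside. Calculate 100 × uptake / pre-starvation uptake, and report the rise in the untreated half as recycling.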